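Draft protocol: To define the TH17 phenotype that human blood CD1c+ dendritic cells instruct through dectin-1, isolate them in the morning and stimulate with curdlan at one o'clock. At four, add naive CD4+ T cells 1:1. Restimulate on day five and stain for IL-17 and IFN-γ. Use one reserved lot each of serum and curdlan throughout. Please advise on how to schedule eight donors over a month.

Comments: Reagent drift over the month would ordinarily be my concern, but the reserved lots cover that. The calendar does, however, assume that one population is ready to instruct another almost as soon as it has been triggered. Where part of the message takes longer to prepare, recipients may commit before they receive it.

In monocyte-derived dendritic cells, 3 h of priming yields mostly IFN-γ-producing TH17 cells and 48 h yields mostly IFN-γ-negative ones, probably because TGF-β is activated only after many hours. Blood cells may keep different time, so this is only a suspicion for yours. If they share the delay, you will overestimate co-production and mistake it for a property of the subset.

Find out whether priming time reverses your result before fixing the calendar:

1. Split the first donors' cells into 3 h, 48 h and unstimulated arms, checking viability when T cells are added.
2. Follow active TGF-β with reporter cells at several times, including both additions. An ELISA on acid-treated supernatant measures the total and would miss activation.
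3. Add 20 ng/ml active TGF-β1 to extra short-primed co-cultures. Co-production should fall if they lack this signal.
4. Schedule the remaining donors around the interval that these results support, since 48 h is not an established optimum, and state that interval in every conclusion.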